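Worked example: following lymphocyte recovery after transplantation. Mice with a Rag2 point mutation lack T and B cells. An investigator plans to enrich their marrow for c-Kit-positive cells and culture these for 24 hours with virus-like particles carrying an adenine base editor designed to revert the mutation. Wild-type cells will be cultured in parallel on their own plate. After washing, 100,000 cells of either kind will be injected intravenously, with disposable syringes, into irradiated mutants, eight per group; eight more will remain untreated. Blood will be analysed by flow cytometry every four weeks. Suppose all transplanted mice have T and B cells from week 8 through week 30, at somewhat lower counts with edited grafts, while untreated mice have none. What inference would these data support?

Let's start with why lymphocytes tell us anything here. Without functional Rag2, precursors cannot assemble antigen receptors, so mature T and B cells imply that working Rag2 came from somewhere. Irradiation and uncorrected mutant marrow would not supply it, and the untreated mice argue against appreciable leakiness.

Could it have come from stray wild-type cells? We should take that seriously because competent cells expand strongly in an empty lymphoid compartment. Suppose, roughly, that one in a thousand cultured c-Kit-positive cells repopulates durably. A graft then contains about a hundred, and we would need around 1% contamination to average even one per mouse, or several percent to rescue all eight reliably. That means thousands of cells per dose. Separate plates and disposable syringes leave no evident route for that much transfer. A trace might seed an occasional mouse, but it is a poor explanation for sustained recovery of both lineages in every recipient.

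Next we ask what the usual transplant readout relies on. With ordinary marrow, we use blood output as a proxy for graft composition because the competing cells develop about equally well and short-lived lineages need constant replacement. Here only corrected cells pass the developmental block, and their descendants can expand and live for months. A modest corrected fraction could therefore give nearly normal counts. Persistence to week 30 fits durable engraftment, although lymphocyte counts alone cannot prove that self-renewing stem cells were edited.

We can infer that editing restored Rag2 function in enough engrafting stem or progenitor cells to rebuild both T and B compartments for at least 30 weeks. The somewhat lower counts are consistent with partial correction or some cost of particle treatment, but do not measure editing efficiency. Sequencing myeloid cells would estimate the corrected fraction without lymphoid selection, and secondary transplantation would test self-renewal.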